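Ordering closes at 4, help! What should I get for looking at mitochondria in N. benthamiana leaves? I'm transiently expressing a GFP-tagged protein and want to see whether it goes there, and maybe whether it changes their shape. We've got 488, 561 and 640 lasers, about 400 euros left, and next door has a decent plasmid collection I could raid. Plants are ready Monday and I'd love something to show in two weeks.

Ask next door for a mitochondrial mCherry marker in a binary vector, ideally mt-rk from the Nelson, Cai and Nebenführ organelle set, and already in Agrobacterium. It works with your 561 laser, separates well from GFP and avoids getting dye into leaves. Ask for p19 and a free GFP control too.

Before 4, order MitoTracker Red CMXRos as a backup, plus acetosyringone, selection antibiotics and 1 ml needleless syringes if you lack them. That should fit your budget, but check delivery dates. Skip MitoTracker Green, which clashes with GFP, and Deep Red, which competes with chlorophyll.

Streak the strains today. If you only get DNA, transform GV3101 now and allow two to three days for colonies, plus an overnight culture. On Monday, or as soon as they are ready, resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave for two hours. Infiltrate at a final OD600 of about 0.2 for your construct and 0.1 each for the marker and p19. Include each fluorescent construct alone and the marker with free GFP, on at least three plants.

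Image the lower epidermis two to three days later, collecting about 500 to 540 nm for GFP and 580 to 630 nm for mCherry. Switch lasers line by line, because mitochondria move enough between frames to spoil the overlap. GFP rings around red centres suggest the outer membrane. For shape, measure the red channel against the free GFP control, favouring modestly expressing cells, since overexpression alone can cause clumping. That leaves week two for a repeat.

If next door has no marker, infiltrate 200 to 500 nM MitoTracker about 30 minutes before imaging. Staining can be patchy, but it is usually enough for a first look at localisation.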